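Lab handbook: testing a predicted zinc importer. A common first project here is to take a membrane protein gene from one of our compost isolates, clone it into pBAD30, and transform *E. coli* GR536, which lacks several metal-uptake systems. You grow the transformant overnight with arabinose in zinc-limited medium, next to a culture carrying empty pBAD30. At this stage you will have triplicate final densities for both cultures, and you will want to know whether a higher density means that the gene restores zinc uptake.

Those two cultures cannot settle the question. GR536 harbours a ϕ80 prophage, and empty pBAD30 provokes early lysis, with phage titres rising by roughly three to four orders of magnitude. Simply interrupting the cloning site can relieve the damage. Work through these steps before assigning a function.

1. **Above all, check the negative control.** Alongside your pair, grow the host without plasmid and with a vector bearing an unrelated insert or a cloning-site deletion. Include an inactive version of your gene if possible. Poor growth confined to empty vector suggests false rescue.

2. **Read OD600 every six minutes or so.** Use a linear axis and examine the region below about 0.25 for pauses or drops. Lysed cultures can recover, so overnight values, hourly readings, and logarithmic plots can conceal the event.

3. **Run the same set with ample nutrients, including zinc.** Starvation is an unlikely explanation for lysis that continues there.

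4. **Titre phage near the pause.** Spin down samples and spot tenfold dilutions of supernatant onto a sensitive strain in soft agar. Multiply plaques by fold dilution and divide by millilitres spotted to obtain plaque-forming units per millilitre. A matched Δ*fhuA* lawn lacks the ϕ80 receptor and should show no plaques. Sequencing can confirm the prophage. Plate for viable cells too, because titre alone does not tell you how many survive.

5. **Rebuild a failing assay.** Remove the host's FRT-flanked resistance cassettes with FLP and switch to an inactive-insert or cloning-site-deleted control. Both changes reduce lysis, but neither removes ϕ80. Verify that the replacement grows like plasmid-free cells and has no early dip.

6. **Retest your gene.** Report complementation only for an advantage over validated controls that is specific to zinc limitation. A transport claim also needs uptake measurements.

The mechanism is unknown, and the evidence covers one host–vector pair. Check other vectors individually, and keep any that pass.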